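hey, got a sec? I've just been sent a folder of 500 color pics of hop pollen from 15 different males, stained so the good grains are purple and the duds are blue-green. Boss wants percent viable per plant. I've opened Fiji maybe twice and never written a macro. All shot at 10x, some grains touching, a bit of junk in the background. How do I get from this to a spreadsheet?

Sure! Have Fiji count all the grains, then just the purple ones, and divide. The macro below is a starting point.

1. Copy the folder and make sure each filename includes its plant ID.

2. Open a typical picture and choose Image > Color > Split Channels. Usually both kinds of grain look dark in the red channel, while the purple ones are much darker in the green.

3. Use Image > Adjust > Threshold, with Dark background unticked, to find a cutoff that catches all grains in red and one that catches only purple grains in green.

4. Remove any scale with Analyze > Set Scale, then circle a few of the smallest duds and press M. Use about half their area as your red minimum size to exclude junk. Set the green minimum just below the smallest purple grains in your smallest-grained male, so any little purple blobs aren't counted as extra good grains. Duds still get counted in red.

5. Open Process > Batch > Macro, choose a folder with one picture from each male and paste this in. Replace 180 and 100 with your red and green cutoffs, and 150 and 250 with your red and green minimum sizes. Watershed splits the touching grains.

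```
t = getTitle();
run("Split Channels");
names = newArray(" (red)", " (green)");
cuts = newArray(180, 100);
mins = newArray(150, 250);
setOption("BlackBackground", true);
for (c = 0; c < 2; c++) {
  selectWindow(t + names[c]);
  setThreshold(0, cuts[c]);
  run("Convert to Mask");
  run("Watershed");
  run("Analyze Particles...", "size=" + mins[c] + "-Infinity pixel circularity=0.4-1.0 exclude include summarize");
}
```

6. Leave Output blank and click Process. Count those 15 by hand with the Multi-point tool. If you agree within about five percentage points for each male, close the Summary table and run all 500.

7. Save Summary as a CSV. In Excel, add up each plant's green-channel counts, divide by its summed red-channel counts and multiply by 100. Aim for at least 300 grains per plant.

Watch for missed pale duds, which inflate viability. If no cutoffs work, try Labkit in Fiji, which learns from examples you paint. If time is short, hand counting 300 grains per plant from random pictures takes only an afternoon.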